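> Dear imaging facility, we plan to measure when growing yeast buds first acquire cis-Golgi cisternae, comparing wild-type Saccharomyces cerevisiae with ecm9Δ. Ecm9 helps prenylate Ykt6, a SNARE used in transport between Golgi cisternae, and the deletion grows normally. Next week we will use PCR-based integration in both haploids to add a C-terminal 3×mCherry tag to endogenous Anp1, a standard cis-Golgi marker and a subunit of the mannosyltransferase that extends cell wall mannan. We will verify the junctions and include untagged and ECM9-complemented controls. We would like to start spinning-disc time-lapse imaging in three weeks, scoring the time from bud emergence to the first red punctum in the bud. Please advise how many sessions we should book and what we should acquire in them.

Thank you for the details. The booking depends on whether a red punctum will mean the same thing in both strains.

Speed should be manageable, since cisternae mature over a few minutes and stacks every 20 to 30 seconds will catch them. Slow mCherry maturation is probably tolerable too, because most Anp1 entering a small bud is recycled older protein.

That recycling is the difficulty. Anp1 stays in the early Golgi by repeated retrieval, which draws on the fusion machinery your deletion affects. At roughly thirty rounds per cell cycle, an extra 3% loss per round would leave only 40% of the starting protein. Mutant cisternae could arrive on time but cross your detection threshold late. Escaped mCherry also stays fluorescent in vacuoles, which enter buds early and could give falsely early spots. Normal growth excludes neither outcome, and complementation would rescue the artefact along with any real delay.

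The tag could compound this. A roughly 80 kDa addition might slightly impair Anp1, which wild-type cells could tolerate. In a mutant already retaining mannosyltransferases poorly, it could push mannan synthesis below what the wall needs. You might get sick transformants, none at all, or suppressors with perfectly correct junctions. This is a plausible risk that I cannot confirm in advance, but it makes Anp1 a poor choice here.

I am fairly confident that you should change the marker before next week's transformation. Tag Grh1 with mNeonGreen instead. I know it as a peripheral protein of the cis-Golgi and adjoining ER exit sites, so it needs no vesicular retrieval, although it reports the earliest Golgi compartment. Make the tag in an ECM9/ecm9Δ diploid and dissect tetrads, so that any synthetic sickness is visible, even if this costs an extra week or two.

Once healthy segregants are in hand, book one pilot to set exposure, followed by three half-day sessions with independent cultures. In each, image wild type, mutant and complemented cells at 30°C, acquiring brightfield and whole-cell green stacks every 30 seconds for an hour, and aim for thirty emerging buds per strain.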